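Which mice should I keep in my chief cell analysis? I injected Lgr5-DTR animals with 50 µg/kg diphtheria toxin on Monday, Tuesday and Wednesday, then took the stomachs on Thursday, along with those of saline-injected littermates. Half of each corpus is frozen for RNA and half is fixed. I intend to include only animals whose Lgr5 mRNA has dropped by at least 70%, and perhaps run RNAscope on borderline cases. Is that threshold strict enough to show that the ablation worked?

That rule could throw out your best-ablated mice. On this schedule, expect Lgr5 near saline levels even when chief cells are almost absent. Their loss raises stromal Rspo3, which probably drives Lgr5 up in the remaining gland and isthmus, enough to wipe out the decrease. RNAscope would see those transcripts as well.

Base inclusion on the fixed halves instead. Stain for gastric intrinsic factor (GIF), GSII and Ki67, and count GIF+ cells per vertically sectioned gland at equivalent corpus positions. Tally GIF/GSII double positives apart, as they may be regenerating. Score each mouse as 1 − (its GIF+ cells per gland ÷ the saline mean).

Keep animals with near-complete basal loss, provided the controls retain their chief cells. Try 80–90% as a provisional threshold and settle it in a pilot, since none is validated. Verify on histology that the cells are really gone, and look for increased Ki67 nearby, reduced Gif mRNA and elevated Rspo3.

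Support for the flat Lgr5 result is limited and other groups' results are mixed, so check your own Lgr5 values against the counts.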